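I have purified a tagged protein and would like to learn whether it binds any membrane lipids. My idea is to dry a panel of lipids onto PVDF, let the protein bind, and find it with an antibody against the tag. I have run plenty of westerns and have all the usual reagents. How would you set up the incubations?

Most people would begin by blocking the membrane, but here that can weaken or erase real binding, possibly because the blocker covers the small lipid head groups. Block and bind together instead. Mix your protein at 1–5 µg/mL into fresh 3% BSA in PBS with 0.1% Tween 20, and put the dried membrane directly into it. Rock for 1.5 hours at room temperature, then wash and apply your antibodies. The evidence is limited, so check by running strips in both orders with equal protein incubation times and one shared exposure.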